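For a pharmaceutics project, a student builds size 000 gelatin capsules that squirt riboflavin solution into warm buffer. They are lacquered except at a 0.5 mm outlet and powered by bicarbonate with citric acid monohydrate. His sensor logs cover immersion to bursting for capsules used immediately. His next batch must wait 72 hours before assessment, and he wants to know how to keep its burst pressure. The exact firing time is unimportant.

Question 1. Should he dry the acid to stop it reacting in storage?

No, because he could lose around 60% of the pressure. The coating keeps most buffer out, so the acid's own water helps make gas. Bursting occurs when rising pressure meets the outlet's strength, which seems to fall throughout immersion. Slower gas means a later, weaker burst.

Question 2. What should he do instead?

He should control the air, holding it at 15–19% relative humidity from mixing through packaging. Each shell takes about 420 mg of bicarbonate and undried acid in a 1.2:1 mass ratio. He seals the seams with UV-curing glue, heat-seals the capsules in foil, and stores them at room temperature without desiccant to avoid brittleness. They should fire later but about as strongly. Since support for this is slim, he should measure at least five fresh and five stored capsules.

Question 3. What if a later project requires dried acid for consistent timing?

He must also protect the outlet during pressurization. He would use water-permeable polyurethane beside the powder, coat the body and outlet with enteric polymer, and allow 30 minutes in simulated gastric fluid before switching to intestinal fluid.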